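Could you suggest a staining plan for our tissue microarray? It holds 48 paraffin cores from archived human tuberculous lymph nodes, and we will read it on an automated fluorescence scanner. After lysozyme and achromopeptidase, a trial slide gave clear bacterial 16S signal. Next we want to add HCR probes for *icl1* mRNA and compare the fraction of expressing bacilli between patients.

Strip the capsule and mycolic acids before adding lysozyme. Your digestion largely spares both, so it probably reveals plentiful rRNA while missing much *icl1*.

Under RNase inhibition, apply amylase with pullulanase, then SDS, proteinase K, achromopeptidase and brief HCl. Follow with recombinant trehalose dimycolate hydrolase (1 mg/mL) plus lysin B (1.5 mg/mL) for 2 hours at 37°C. Lysozyme comes next, and retrieval (95°C, 15 minutes) comes last.

Other groups have had mixed success, so compare both preparations on spare cores using a transcript known to be expressed.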